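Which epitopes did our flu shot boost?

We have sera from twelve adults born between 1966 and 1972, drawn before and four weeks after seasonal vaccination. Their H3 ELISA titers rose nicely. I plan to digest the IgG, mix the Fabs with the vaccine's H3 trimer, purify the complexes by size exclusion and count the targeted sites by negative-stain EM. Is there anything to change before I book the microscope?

Best answer: Add older H3 trimers now, such as one from around 1968–1975 and one from the 1990s. Memory B cells primed by those strains can respond to the vaccine through avidity, even when each binding arm holds weakly. A Fab has only one arm, so it may fall off vaccine H3 on your column while staying on an older H3. Adding more Fab won't stop that.

Set up both bleeds with each trimer in separate tubes, since strains look alike in stain. Use about 500 µg of digest and 10 µg of trimer for 16–20 hours at room temperature. Purify, stain promptly with matched delays, and collect 100,000–400,000 particles per complex.

Compare before with after on each trimer, then combine every site that appeared or increased. Don't drop the baseline on the older strains, because it separates boosting from decades of existing immunity.

Direct evidence for these misses is thin, and their frequency within a subtype is unknown. Pilot a few donors, keep the trimers that add sites, and check those sites by competition assays on paired sera.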